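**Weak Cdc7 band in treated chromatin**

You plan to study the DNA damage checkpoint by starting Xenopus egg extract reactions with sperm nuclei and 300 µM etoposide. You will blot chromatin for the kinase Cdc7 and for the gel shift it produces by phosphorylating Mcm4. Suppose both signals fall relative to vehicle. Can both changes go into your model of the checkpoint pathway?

**Explanation:** In Xenopus egg extract, starting with this much etoposide stunts nuclear growth and depresses Cdc7 binding. The checkpoint inhibitor caffeine restores the Mcm4 shift but leaves Cdc7 low, so assigning both changes to the checkpoint would give a misleading model. Dosing 30 minutes after the sperm gives normal-sized nuclei, a normal shift and more Cdc7, though not necessarily the full amount. Results vary from one lab to another, so diagnose your own extract before changing the protocol.

**Diagnosis:**

1. Set up reactions at 23 °C with sperm at 10 ng DNA/µl.
2. Add vehicle or 300 µM etoposide at 0 minutes to one set and at 30 minutes to another.
3. Run each condition with and without 5 mM caffeine, making eight reactions.
4. Sample at several matched times, such as 45, 60 and 90 minutes. Always count from sperm addition so that you compare nuclei of equal age.
5. Blot for chromatin-bound Cdc7 and Mcm4, and judge them separately. A recovered shift does not mean that Cdc7 has returned.
6. Blot for a checkpoint marker, such as phosphorylated Chk1. This step is essential because it is not established that late etoposide still activates the checkpoint.
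7. Measure nuclear size at 90 minutes, and include any assay of yours that relies on nuclear growth or import.

**Action:** Look for small nuclei or Cdc7 loss that resists caffeine. If neither addition time produces them, keep your usual schedule. If both do, or late addition gives no checkpoint signal, try aphidicolin or the restriction enzyme EcoRV and put it through the same steps. If they appear only with early addition and the checkpoint responds to late addition, add etoposide at 30 minutes from now on.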